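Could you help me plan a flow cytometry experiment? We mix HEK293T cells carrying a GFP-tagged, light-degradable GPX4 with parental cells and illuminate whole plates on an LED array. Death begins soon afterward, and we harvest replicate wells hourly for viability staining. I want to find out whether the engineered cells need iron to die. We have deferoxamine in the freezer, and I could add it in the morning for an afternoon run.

Get some 2,2′-bipyridyl first, as it crosses membranes readily. Deferoxamine acts mostly outside cells, and a morning's head start may still leave your engineered cells unprotected. It can nevertheless save parental cells from spreading death, making the ungated sample look partly rescued.

Label the engineered cells with a stable tracking dye before mixing, because GFP will vanish along with GPX4. Half an hour to an hour before switching on the LEDs, give separate wells 100 µM bipyridyl, matching 0.1% DMSO, 100 µM deferoxamine or 5 µM ferrostatin-1. Leave everything in until harvest, and collect floating cells too.

Plot percent dead against time within each tracker gate and compare curve areas. Bipyridyl protection in the engineered gate argues for iron dependence even if deferoxamine does nothing there. Ferrostatin rescue strengthens the case for ferroptosis, given that bipyridyl captures other metals too.

Include dark bipyridyl wells for toxicity, illuminated degron-free cells for photodamage, and a blot confirming GPX4 loss under chelation. Not every lab sees the chelators diverge, so compare them on a pilot plate.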